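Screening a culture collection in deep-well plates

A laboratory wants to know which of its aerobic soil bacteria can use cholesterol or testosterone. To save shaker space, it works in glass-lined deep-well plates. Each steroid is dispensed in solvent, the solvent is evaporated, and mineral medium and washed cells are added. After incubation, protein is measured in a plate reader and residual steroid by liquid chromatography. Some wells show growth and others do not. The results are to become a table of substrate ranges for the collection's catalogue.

The table is premature, because a capable bacterium may fail to use a steroid supplied as a dried film. Some strain–steroid pairs need methyl-β-cyclodextrin, some need tyloxapol, some accept either, and some need neither. Adding one carrier to the whole plate therefore leaves the problem unsolved. Neither water solubility nor growth on a different steroid tells you what a pair requires.

1. Give every pair three sets of wells, containing no carrier, methyl-β-cyclodextrin or tyloxapol. This step matters most. If plates have already been run without carrier, repeat every negative with each carrier separately.

2. Begin with 0.5–1 mM steroid and either 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol. Confirm that each strain tolerates the chosen levels on a familiar substrate.

3. For each condition, include inoculated wells without steroid and uninoculated wells with steroid. These reveal growth on the carrier and losses unrelated to the cells.

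4. Calculate net growth as protein with steroid minus protein without it. Extract entire wells so that undissolved material is counted, and calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control). Inspect the chromatograms for metabolites.

5. Repeat any remaining negatives with an extra organic substrate that supports the strain, again under all three conditions. Some bacteria remove a steroid only when given other food.

6. Enter the conditions beside each result. Distinguish growth on steroid alone, complete removal without demonstrated growth on it, and conversion to accumulating metabolites. Sole-carbon use requires both net growth and removal without extra substrate. One reproducibly positive condition suffices, and negatives should read "not detected under the conditions tried."

The evidence for carrier requirements comes from a few actinobacteria on cholesterol or testosterone, and the mechanism is unsettled. Your own side-by-side wells will show which strains are affected. No carrier can make up for absent enzymes.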